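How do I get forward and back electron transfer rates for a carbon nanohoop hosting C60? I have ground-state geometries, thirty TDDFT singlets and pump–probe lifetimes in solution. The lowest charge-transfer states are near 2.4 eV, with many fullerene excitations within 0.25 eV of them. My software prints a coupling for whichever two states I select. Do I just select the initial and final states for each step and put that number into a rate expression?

That option is probably two-state fragment charge difference, which should suffice only if neither state mixes appreciably with others. With Δq as the donor-minus-acceptor charge matrix, it evaluates

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Back transfer looks safe because the ground state is so far away, but the gap is in the numerator. At 2.4 eV, with a denominator of 1.8, a stray 0.03 e from mixing would produce 40 meV, burying a true coupling of a few meV. Recombination couplings can end up 30 to 100 times too big, even for fairly pure charge-transfer states, and rates square that error. Forward couplings tend to stay within a factor of three, higher or lower.

Use the multistate version, paying most attention to steps 2 to 5.

1. Obtain the excited states from an optimally tuned range-separated functional.
2. Form the complete Δq matrix, covering the ground state and all low-lying local and charge-transfer states. Keep the bright ones.
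3. Diagonalize it, and divide the eigenvectors into neutral (eigenvalues near 0) and charge-transfer (near ±2) blocks.
4. Bring the adiabatic Hamiltonian into this basis and rediagonalize each block separately. The elements joining blocks are your couplings.
5. Repeat with more states until the values hold steady, particularly for back transfer.
6. Take driving forces from relaxed geometries with state-specific solvation. Linear response can leave charge-transfer energies several tenths of an eV higher.
7. Calculate Marcus–Levich–Jortner rates for all channels and combine them with internal conversion in a kinetic model. This assumes weak coupling and localized states.

Not every lab finds the same effect, and its size rests on little evidence, so don't divide by a fixed factor. Compare both treatments on your complex, then check against your pump–probe lifetimes. That last test is indirect, since inverted-region rates also depend steeply on driving force and reorganization energy.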